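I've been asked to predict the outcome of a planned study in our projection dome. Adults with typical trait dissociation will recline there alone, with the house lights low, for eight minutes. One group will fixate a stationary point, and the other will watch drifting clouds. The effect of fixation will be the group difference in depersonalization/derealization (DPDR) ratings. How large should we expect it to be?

What bothers me is that our zero comes from a second treatment that nobody has shown to be neutral. A reference with its own push in the same direction shrinks a difference, and a stronger push reverses it. I remember that fluorescent force sensors built to bear no load can read above the working sensor, possibly through unintended attachments, so that subtraction yields negative tension.

The clouds could be our unloaded sensor. I expect a gap smaller than fixation's real effect, and can't exclude a reversed one, which someone might read as fixation keeping people grounded. I can't put a number on it.

Ordinary nature videos, viewed passively and alone in dim light, raise DPDR in average and high dissociators. For a dome this is only my suspicion. I'll propose making the main control eight minutes of reading a projected factual article, with the same posture and lighting, and retaining clouds as a third arm. Reading appears to spare DPDR but not absorption, so we'll score each before and after. If I'm right, cloud viewers should show a rise in DPDR that readers largely lack.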